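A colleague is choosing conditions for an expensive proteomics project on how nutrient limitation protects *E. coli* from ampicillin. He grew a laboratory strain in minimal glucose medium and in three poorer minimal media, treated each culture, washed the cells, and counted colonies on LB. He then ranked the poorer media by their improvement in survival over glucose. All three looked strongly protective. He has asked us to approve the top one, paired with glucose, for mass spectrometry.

**Review:** The choice should wait for a recount. Ampicillin leaves some cells with damaged walls that can recover in their own medium but fail on rich agar. A fast culture can be undercounted by tens of times while a slow one is counted almost fully. Every score here depends on the glucose reference, so all could be inflated, and unequal losses among the poorer media could change the ranking. The proteomics might end up explaining a difference in plating.

Repeat the treatment and count by most probable number (MPN).

1. Sample each culture before and after exposure. Wash and resuspend to the original volume in its own medium without ampicillin.
2. Prepare at least three tenfold series in that medium, passing 50 µL into 450 µL. Continue far enough that the final wells stay sterile.
3. Incubate at the growth temperature, limiting evaporation, until no further wells become turbid. Allow several hours of lag plus about 28 doublings, or roughly five days at a four-hour doubling time.
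4. Use an MPN table or solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ for λ, the viable cells per mL. At dilution i, pᵢ of nᵢ wells grew, each retaining vᵢ mL of original sample.
5. Divide the treated MPN by the pretreatment MPN.
6. Plate the same suspensions and calculate MPN-to-colony ratios for all four media. Expect about one before treatment. If the ratios differ afterward, rank by MPN.
7. Add wells and independent cultures to separate close candidates. The standard error of log₁₀ MPN is about 0.58/√n for n wells per dilution, so three leave roughly fivefold uncertainty either way.
8. If possible, confirm regrowth by imaging after washout.

Evidence on the size of this bias is too narrow to supply a correction for the old counts. Commit to the proteomics only if a clear survival difference remains.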